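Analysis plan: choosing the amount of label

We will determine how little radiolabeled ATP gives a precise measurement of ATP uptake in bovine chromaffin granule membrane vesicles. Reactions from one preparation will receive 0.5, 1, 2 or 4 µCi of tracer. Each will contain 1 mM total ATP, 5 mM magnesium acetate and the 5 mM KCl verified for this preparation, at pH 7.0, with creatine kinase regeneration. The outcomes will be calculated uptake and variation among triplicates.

All four groups will be compared directly at the same chloride concentration. Chloride needs retuning in these vesicles when total ATP changes substantially at fixed total magnesium, because the optimum moves from about 5 mM at 1 mM ATP toward 20 mM at 8 mM. In this design only the labeled fraction varies. Total ATP is 1 mM throughout and free magnesium is essentially constant, so every group has the same optimum.

For each tracer amount, we will subtract the counts in matched blanks containing 1 µM concanamycin B. We will divide net radioactivity by that group's specific activity, and then by protein mass and incubation time, to obtain nmol ATP per mg per minute. Net counts should scale with the label added, while calculated uptake should agree across groups.

We will report the mean, standard deviation and coefficient of variation for each group. KCl will stay at 5 mM, and we will adopt the smallest tracer amount whose coefficient of variation is below our chosen limit of 10%.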